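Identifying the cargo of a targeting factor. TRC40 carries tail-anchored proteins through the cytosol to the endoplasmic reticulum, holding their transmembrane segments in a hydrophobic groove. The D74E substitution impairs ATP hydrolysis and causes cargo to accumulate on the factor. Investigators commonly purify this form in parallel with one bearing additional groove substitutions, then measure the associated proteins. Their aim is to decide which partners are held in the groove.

Placing charges in a binding groove can change its selectivity without abolishing binding. TRC40 L190D/I193D loses ordinary clients, yet retains or enriches golgins with a central transmembrane histidine. Subtracting everything that binds this mutant can therefore remove real cargo.

Begin with the transmembrane residues. Flag central histidines as predictors of retention, bearing in mind that lysine and arginine have not been tested as predictors. A mean Kyte–Doolittle hydropathy near or above 2.05 favors trapping in the first place, though imperfectly.

Then express empty vector, wild type, D74E, D74E/L190D/I193D and D74E/L190K/I193K. The last construct is essential because it reverses the introduced charge. Immunoprecipitate from ultracentrifuged cytosol, omitting detergent and crosslinker. Divide client signal by bait signal and compare each construct with D74E, looking in both directions. Confirm mass spectrometry by blotting, as real differences can be only about twofold.

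Read the two mutants together.

| Aspartate mutant | Lysine mutant | Suggested interpretation |
|---|---|---|
| Lost | Not decisive | Ordinary groove binding |
| Retained | Lost | Charge-sensitive groove binding |
| Retained | Retained or increased | Another mode, possibly chaperoning |

Follow with immunofluorescence. Trapped clients become diffuse, and digitonin washout tests whether they are cytosolic. For ordinary clients, the aspartates should restore localization at least partly.

Finally, deplete TRC40 and WRB together and measure client levels. Trapping without a decrease suggests backup routes, while a decrease without trapping may reflect indirect effects or scarce precursor. This test cannot predict which proteins the mutant retains, since even clients with backup routes can need the groove to bind.

Attraction to the negative patch remains a hypothesis, based on a few related golgins in cells overexpressing the bait. Mutating the histidine tests it for a given protein. Co-purification alone never establishes a targeting intermediate.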